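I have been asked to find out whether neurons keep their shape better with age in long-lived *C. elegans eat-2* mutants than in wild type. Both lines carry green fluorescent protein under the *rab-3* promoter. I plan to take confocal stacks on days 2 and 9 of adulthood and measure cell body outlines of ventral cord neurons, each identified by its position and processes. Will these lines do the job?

This promoter causes trouble when it is the only evidence for which tissue is involved. In *eat-2; sid-1* worms, *rab-3p::sid-1* makes the intestine respond to RNA interference, so lifespan effects cannot be assigned to neurons alone. In wild type, a *rab-3* reporter also lights up the gut from about day 5 of adulthood.

My cells, however, are identified by anatomy, and I am knocking nothing down. A glowing gut would not change which neuron I am outlining. I will image both lines as planned and compare the shapes.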